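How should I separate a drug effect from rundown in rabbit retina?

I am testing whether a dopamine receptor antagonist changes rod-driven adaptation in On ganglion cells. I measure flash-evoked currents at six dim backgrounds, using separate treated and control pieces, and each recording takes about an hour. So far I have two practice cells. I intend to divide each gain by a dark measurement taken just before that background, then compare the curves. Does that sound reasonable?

**Best answer**

I would track the cell on a repeated dim background and take the dark data only at the start.

In macaque On parasol cells, a circuit nonlinearity holds down weak responses in darkness. It appears weaker after light exposure, even when almost no pigment is bleached. If rabbit behaves similarly, your denominator could grow during the session, lowering normalized gains or disguising rundown. The evidence comes from small primate samples, and recovery time is uncertain, so begin by checking your preparation.

1. Find a dim background where doubling a weak flash doubles the response and repeated blocks agree, both with and without drug. Try 0.05 isomerizations per rod per second, the working level in macaque.
2. In pilot cells, compare dark responses before and after backgrounds. If they change while reference gain holds steady, suspect light history.
3. For each experiment, use fresh, fully dark-adapted tissue and confirm that it responds to very weak flashes. Collect all dark data now, at several strengths.
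4. Measure the reference immediately, then again after every test background, always with the same flash.
5. Adjust test flashes to evoke similar, unsaturated currents. Start with 10 ms flashes once per second, checking that responses finish between them.
6. Subtract each trial's baseline and divide by flash strength. Use trials after gain has leveled off, taking particular care after your brightest background.
7. Discard stretches where reference gain shifts persistently by more than trial-to-trial uncertainty explains.
8. Express gain relative to the reference. If you also normalize to darkness, use the initial block and give its flash strength. Values a little above one need not be errors.
9. Fit G = Gmax/(1 + I/I0), where I is the background and I0 halves gain. Let Gmax vary, since darkness may not give the maximum.

Provided that curve describes your cells, compare I0 between treated and control pieces.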